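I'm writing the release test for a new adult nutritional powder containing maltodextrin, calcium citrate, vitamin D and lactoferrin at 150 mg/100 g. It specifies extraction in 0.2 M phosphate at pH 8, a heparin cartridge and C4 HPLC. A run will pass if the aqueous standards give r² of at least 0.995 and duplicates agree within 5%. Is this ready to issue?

Both your criteria would be met by a method that lost the same fraction of every sample. A straight calibration line tests the instrument, and close duplicates test consistency, but neither reveals material left behind during preparation.

Your powder may retain some lactoferrin, and its calcium can interfere with binding to the cartridge. You would then get precise, low numbers and might reject sound batches. Plain phosphate often does well with such powders, but labs don't all get the same recovery, especially from partially hydrolysed formula, and that gap remains unexplained.

Before issuing the test, spike this powder at levels bracketing 150 mg/100 g, extract twice in warm phosphate, and require at least 90% back. If it fails, compare spikes added before and after extraction to locate the loss, and move to phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Make it fresh and bring it to pH 6.0 last. The evidence that heparin tolerates this urea and that the combination helps comes from just one lab, so hold the new buffer to the same 90% requirement.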